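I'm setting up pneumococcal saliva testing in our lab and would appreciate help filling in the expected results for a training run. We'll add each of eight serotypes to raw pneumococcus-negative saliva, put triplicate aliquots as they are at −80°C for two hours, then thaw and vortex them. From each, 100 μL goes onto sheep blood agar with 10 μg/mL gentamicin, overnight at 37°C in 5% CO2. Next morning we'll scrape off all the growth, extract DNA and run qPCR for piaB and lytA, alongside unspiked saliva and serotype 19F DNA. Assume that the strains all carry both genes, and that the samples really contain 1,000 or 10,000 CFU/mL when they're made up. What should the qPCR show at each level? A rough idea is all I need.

I'll start with what reaches the plate: 100 μL carries about 100 or 1,000 CFU before any losses. Unlike the 19F DNA control, these cells must survive freezing and then grow, so that control can't correct for killing. Could freezing without glycerol erase the signal? I'd need roughly 99% killing before the lower level began giving empty plates. One short freeze in protein-rich saliva is unlikely to do that, and even a tenfold loss leaves about ten colonies, each containing plenty of DNA.

I also wonder whether the tenfold difference survives culture. Fractional freezing losses should be similar at both levels and largely cancel, but crowding and competition from gentamicin-tolerant oral streptococci may not. That could shift the spacing, though it is unlikely to prevent detection.

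I'd therefore enter all eight serotypes as positive for both piaB and lytA at both levels. As a rough estimate, I'd expect Ct values from the high teens to the high twenties, depending on extraction, with 10,000 CFU/mL about three cycles earlier than 1,000, or less if growth saturates. The 19F DNA should be positive for both genes, and the unspiked saliva negative.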